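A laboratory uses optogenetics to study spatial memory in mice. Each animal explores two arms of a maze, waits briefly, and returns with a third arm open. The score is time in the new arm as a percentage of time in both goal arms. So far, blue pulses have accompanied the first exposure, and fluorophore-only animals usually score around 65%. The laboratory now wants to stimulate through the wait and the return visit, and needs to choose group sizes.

**What control score should the laboratory plan for?**

It should assume roughly 50–55%, where 50% is chance. Light that leaves preference intact during sampling can erase it when delivered through the delay and test, even without an opsin. The flashes may distract mice while exploration is being scored. Evidence is limited and that explanation is untested, so the range is a planning judgment.

**How does this change the numbers?**

For 80% power at a two-sided 5% level, each group needs about 16 × SD²/D² mice. D is the control margin above 50 multiplied by the fraction stimulation should remove. Assuming an SD of 12 and complete abolition, a 65% baseline calls for 11 mice, while 55% calls for 93. At 50%, no deficit remains to be detected.

**What should happen before the main experiment?**

Pilot separate groups of tethered, opsin-free mice with no light, sampling light, and delay-plus-test light. Continue only if the last group clearly exceeds chance, and calculate power from its scores. Otherwise, change the task or restrict the question to encoding.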